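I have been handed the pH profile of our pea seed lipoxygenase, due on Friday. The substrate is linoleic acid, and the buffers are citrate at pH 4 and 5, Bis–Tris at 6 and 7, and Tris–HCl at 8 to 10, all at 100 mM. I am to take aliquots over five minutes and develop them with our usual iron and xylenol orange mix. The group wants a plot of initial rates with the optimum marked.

The color produced per micromole of hydroperoxide depends on the buffer and pH it arrives in, even with acid in great excess. Across my Tris range alone it could roughly double, so one curve might drag my optimum toward alkaline values. That means I need seven sets of standards and blanks, made from the very bottles I use for the reactions. For each aliquot, I will subtract its no-enzyme control and divide by the slope from its own set, staying within the linear range. Then I can fit rates and mark the peak.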